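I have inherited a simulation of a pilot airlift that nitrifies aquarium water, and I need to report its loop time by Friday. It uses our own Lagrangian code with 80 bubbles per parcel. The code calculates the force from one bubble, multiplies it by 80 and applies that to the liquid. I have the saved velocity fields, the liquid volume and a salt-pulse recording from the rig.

These velocity fields arise from parcels pushing on the water. They would come out much too slow if that push grew only as the square root of bubble count, as it has by default in M-Star. Our code multiplies by the full 80, so no force is missing and I can proceed normally.

I will drop the start-up period, average the liquid flow through the downcomer, and divide the circulating volume by that flow. Then I will compare this loop time with the spacing of the salt peaks and report both.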